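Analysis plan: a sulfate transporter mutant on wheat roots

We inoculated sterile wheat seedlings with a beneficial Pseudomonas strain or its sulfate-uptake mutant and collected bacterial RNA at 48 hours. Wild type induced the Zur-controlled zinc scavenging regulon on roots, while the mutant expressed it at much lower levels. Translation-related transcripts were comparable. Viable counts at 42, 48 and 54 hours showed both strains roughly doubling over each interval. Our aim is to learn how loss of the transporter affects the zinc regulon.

The analysis will proceed directly to regulation. A missing host response can be misleading when an uptake mutant has become quiescent and cannot induce genes at all, a state that normal translation-related transcripts do not exclude. That possibility would call for inducing an unrelated reporter in the host, early and at the sampling time. Here, however, the mutant is multiplying as fast as wild type across the time of RNA collection, so quiescence is unlikely and the reporter experiment is unnecessary.

1. We will confirm representative Zur targets by RT-qPCR in independent root samples.

2. We will delete zur in both backgrounds and measure those targets in culture and on roots. If the difference on roots disappears, that will support repression through Zur. If the double mutant is derepressed only in culture, we will look for another cause.

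3. We will supply a usable sulfur source and, separately, complement the transporter. Rescue will implicate sulfur supply, although the effect could be indirect.

4. We will compare where the strains settle on the root, since they may encounter different amounts of zinc.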